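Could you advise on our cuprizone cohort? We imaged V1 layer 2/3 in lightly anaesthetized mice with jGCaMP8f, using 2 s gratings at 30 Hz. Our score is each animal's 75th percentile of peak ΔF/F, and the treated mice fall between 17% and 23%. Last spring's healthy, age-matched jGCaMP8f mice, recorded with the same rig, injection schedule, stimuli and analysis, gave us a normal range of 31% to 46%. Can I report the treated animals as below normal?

Yes, use your existing range. A borrowed norm misleads when the indicator or sampling changes: with gratings at 30 Hz, jGCaMP8f gives only about 0.4 times the peak of jGCaMP7f, despite its larger single-spike response. Your healthy mice also expressed jGCaMP8f and were recorded the same way, so the range already reflects that sensor and needs no conversion.

Plot each treated mouse against the healthy scores, and report the group difference with a confidence interval, using animals as replicates. Every treated mouse lies below your lower limit.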